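"Smaller brain, shallower landmark" gets young rats backwards. Under anaesthesia, slow waves in their sensory cortex change sign deeper at two weeks than in adulthood, because middle-layer currents have yet to mature. Adult coordinates leave the electrode short.

Experience also misleads in Plasmodium knowlesi. Editing templates that match DNA far from a cut yield many more edited survivors than other organisms would suggest, probably because cut parasites have little alternative to using them. Both forecasts lean toward the cases that supplied them.

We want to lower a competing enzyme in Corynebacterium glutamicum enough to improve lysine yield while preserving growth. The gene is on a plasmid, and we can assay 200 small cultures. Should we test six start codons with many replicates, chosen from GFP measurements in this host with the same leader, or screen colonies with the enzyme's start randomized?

The first option also relies on a stand-in that differs where it may matter.

| Source | Target | Difference |
|---|---|---|
| Adult rat | Pup | Synaptic currents |
| Other organisms | Parasite | Probably repair options |
| GFP | Enzyme gene | Possibly mRNA folding or nearby starts |

Expecting GFP's levels could make us omit the best codon. Unlike the first two errors, this one has no predictable direction.

In E. coli, start codons can shift severalfold in strength and trade places from gene to gene, even behind identical leaders. Suspect this in Corynebacterium, where comparing a few codons on both genes would test it. The second option avoids the assumption, so take it. Make an NNN pool, check its base balance, and screen about 100 colonies for lysine and biomass against the parent. Spend the remaining cultures retesting sequenced, rebuilt winners, and measure protein before calling them knockdowns.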